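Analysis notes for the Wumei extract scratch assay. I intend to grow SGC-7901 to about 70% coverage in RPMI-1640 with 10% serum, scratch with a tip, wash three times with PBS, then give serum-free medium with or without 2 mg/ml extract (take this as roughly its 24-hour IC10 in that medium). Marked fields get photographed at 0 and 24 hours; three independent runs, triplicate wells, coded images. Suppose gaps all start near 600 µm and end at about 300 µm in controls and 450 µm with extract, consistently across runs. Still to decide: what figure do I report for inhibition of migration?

Let's put the distances up first. Controls close by 600 − 300 = 300 µm, and treated wells close by 600 − 450 = 150 µm. Those are 50% and 25% of the starting gap, and neither gap has shut, so we have no ceiling problem.

Could the extract simply leave fewer cells to fill the space? For that to explain the result, lost growth or viability would have to account for half the control advance. Serum-free medium limits division over 24 hours, and our dose reduces the viable signal by only about 10% in that same medium. If closure scaled roughly with cell number, we would lose about 30 µm, against the 150 µm observed. That scaling is only approximate, but even allowing for it we would have about 44% inhibition. Cell loss could contribute a little, but is unlikely to be the main explanation.

What about scratching at 70% coverage? That is sparser than the usual confluent sheet, so we can expect ragged edges and some movement into spaces behind the front. This affects the absolute closure rate and how well it compares with other protocols. However, both arms start at the same density, and the 150 µm difference is many cell widths and repeats across runs. Edge uncertainty is unlikely to produce it, particularly if we obtain mean width from gap area over each marked field.

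So we report about 50% inhibition of migration, measured as scratch closure, from 100 × (1 − 150/300). We calculate that within each run and give the mean and spread of the three runs, alongside closure of 25% with extract versus 50% in controls. We should state that this was at 2 mg/ml, approximately the IC10, over 24 hours in serum-free medium from about 70% coverage, and leave the figure uncorrected for viability.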